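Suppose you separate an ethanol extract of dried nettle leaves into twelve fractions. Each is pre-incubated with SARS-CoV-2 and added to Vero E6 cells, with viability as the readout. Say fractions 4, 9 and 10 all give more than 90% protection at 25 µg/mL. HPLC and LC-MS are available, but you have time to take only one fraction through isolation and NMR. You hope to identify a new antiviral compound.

**1. Why not take the most protective fraction, and what should you check first?**

Such extracts commonly contain pheophorbide A, a chlorophyll breakdown product that concentrates in particular fractions. It can protect at tens of ng/mL in this assay, so you could spend weeks isolating a known pigment.

Findings vary between laboratories, so check it in yours. Quantify it by HPLC at 650 nm, injecting samples at 10 mg/mL against standards of about 0.06–15 µg/mL and diluting any that exceed the range. Test pure compound across the levels your wells receive, lit exactly like the fractions. It is a photosensitizer, so include a strictly light-protected plate. If shielding lowers protection, standardize lighting, and otherwise keep your handling. If the compound is inactive under usual handling, choose by protection.

**2. If the pigment is active, how do you estimate its contribution?**

Build its dose-response curve from three independent runs, covering negligible to full protection. Test fractions at five doses from about 2 to 100 µg/mL and calculate:

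Protection = (sample − virus control) / (cell control − virus control).

Include virus-free fraction wells to reveal toxicity or a raised viability signal, which can inflate protection. At each non-toxic dose, multiply dose by pigment mass fraction and read the prediction from the curve. For example, 25 µg/mL at 0.2% supplies 50 ng/mL. If the prediction nears 100%, dilute further, because saturation hides other actives.

**3. Which fraction should then go forward?**

Start with those whose protection exceeds 80% and is significantly above prediction, correcting for multiple comparisons. Where pigment is negligible, compare against zero, allowing about ten percentage points of noise. Don't reject a fraction merely for containing pigment.

An excess could come from other chlorophyll derivatives, so use LC-MS to see which features are enriched relative to neighboring fractions. Isolate those features from the strongly protective fraction whose excess repeats in an independent run.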